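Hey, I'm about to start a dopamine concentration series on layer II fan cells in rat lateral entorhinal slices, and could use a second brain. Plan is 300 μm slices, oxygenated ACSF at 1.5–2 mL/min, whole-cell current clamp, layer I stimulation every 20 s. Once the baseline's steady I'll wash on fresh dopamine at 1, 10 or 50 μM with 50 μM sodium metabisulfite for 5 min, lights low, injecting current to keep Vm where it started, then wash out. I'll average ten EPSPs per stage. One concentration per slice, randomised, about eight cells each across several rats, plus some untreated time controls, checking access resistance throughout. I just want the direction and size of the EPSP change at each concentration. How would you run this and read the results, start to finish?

A patched fan cell first experiences dialysis, which can make its EPSP drift. About ten minutes of stable, subthreshold responses, together with the time controls, should separate that drift from a change within five minutes of drug.

The cell next meets both dopamine and metabisulfite. Sulfite can modify membrane proteins, but 50 μM for five minutes is a mild exposure, unlikely to rival a substantial dopamine effect. Being constant, it also cannot alone explain differences between concentrations. Giving it to the time controls covers any small offset.

Dopamine takes roughly one to two minutes to arrive and penetrate, while ten EPSPs span 200 seconds. An early average would therefore dilute the effect, so the window should straddle the start of washout, when the cell is still exposed.

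The plan is sound. Hold Vm, monitor input resistance, exclude cells whose access changes by more than about 20%, and wash for 20–30 minutes. Express each fixed ten-sweep average as a percentage of baseline and compare it with time-matched controls. The likeliest result is clear, largely reversible suppression at 50 μM, weaker suppression at 10 μM, and little change or slight facilitation at 1 μM.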